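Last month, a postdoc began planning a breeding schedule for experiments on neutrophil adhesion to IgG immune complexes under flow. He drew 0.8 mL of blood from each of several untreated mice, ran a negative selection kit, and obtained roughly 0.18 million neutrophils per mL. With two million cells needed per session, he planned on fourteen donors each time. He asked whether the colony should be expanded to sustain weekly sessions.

Review: Hold off on expansion, because the schedule rests on a yield that may be needlessly low. Platelets commonly ride on mouse neutrophils, and selection probably throws those neutrophils away. Extra washing would remove just the loose platelets, while mobilizing drugs would supply a different population. Eliminating platelets before the bleed could double or triple his yield, with no downstream effect reported. That estimate is uncertain and may depend on kit and anticoagulant, so he needs a pilot.

He should first check that CD41-positive cells are common among Ly6G-positive cells. Depletion is unsuitable if they are rare, if native complexes are his subject, or if these donors must also provide platelets.

With ethical clearance, he should inject anti-GPIbα intravenously, starting at about 2 µg/g, several hours to a day before bleeding. Controls receive isotype antibody. Depleted animals bleed easily and need gentle handling, and any carrying human FcγRIIA need close monitoring for shock or thrombosis. A CD41-based count should show platelets down by more than 90%.

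Next, he should bleed terminally into anticoagulant, record the volume, and count neutrophils before and after selection. Yield is purified cells per mL of blood, whereas recovery is purified cells over starting cells. Only recovery separates reduced loss from higher circulating counts. He should also compare platelet-bearing neutrophils before and after selection, along with purity, viability, CD62L, CD11b and adhesion.

If recovery improves without activation, donors per session become two million divided by (new yield × 0.8 mL), rounded up. He can plan the breeding from that figure.

Finally, healthy platelet-free neutrophils may stick poorly to immune complexes at around 2 dyn/cm². Before faulting the preparation, he should try lower shear and a channel pre-perfused with platelets from undepleted mice. Those platelets must express human FcγRIIA, as ordinary mouse platelets lack Fcγ receptors.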